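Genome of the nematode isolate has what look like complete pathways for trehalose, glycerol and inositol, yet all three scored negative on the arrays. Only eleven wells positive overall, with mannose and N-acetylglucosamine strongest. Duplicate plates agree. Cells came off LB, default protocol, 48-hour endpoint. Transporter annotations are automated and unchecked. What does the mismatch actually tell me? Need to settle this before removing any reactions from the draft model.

Keep the reactions for now. The mismatch shows only that these cells did not reduce dye on those substrates within 48 hours under one set of conditions. Eleven positives is a narrow profile for a bacterium that grows on LB, so I would suspect the assay first. Matching duplicates would share any systematic problem.

These are the explanations, likeliest first:

1. The conditions limited activity. Missing nutrients, dye inhibition or excessive temperature can leave only the best substrates positive. Retest at 25 to 28°C with vitamins and 0.01% yeast extract, including a matching no-carbon control. If the genome places your isolate in Photorhabdus, the default IF-0a fluid may inhibit it, and it may be unable to use ammonium. In that case, retest in ammonium-free M9 salts with dye and 0.05% casamino acids. This may vary by strain, so first compare both fluids with the same cell density, dye, mannose and casamino acids. Weaker color in IF-0a implicates the fluid.
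2. The pathways were induced too slowly. Read kinetically for 96 to 120 hours, and preculture with each substrate in dilute broth. Check your raw values too, as weak positives may have missed the cutoff.
3. Uptake is missing. Manually check for a trehalose PTS component and TreC, or a periplasmic trehalase, along with GlpF and an inositol transporter such as IolT. Glycerol also diffuses across membranes, so transport is a weaker explanation there.
4. The pathways are broken or serve another purpose. Trehalose synthesis, glycerol phosphate production for lipids and inositol monophosphatase can all be mistaken for catabolism. Look specifically for glpK, glpD and the iol cluster, and check for frameshifts and truncations.

The quickest discriminating experiment is growth without dye. Inoculate washed cells at OD 0.02 to 0.05 into supplemented minimal medium (including casamino acids for Photorhabdus) with 0.2% of each substrate, using mannose and no carbon as controls. Follow three independent cultures for five days. Growth above background means the array gave a false negative, while poor growth on mannose means the medium still needs work. If results are ambiguous, measure substrate disappearance by enzyme assay or HPLC.

If mannose works and a substrate remains unconsumed, block its uptake for that condition and record why. Delete reactions only when the gene evidence also fails, and check biomass production afterward, particularly for glycerol reactions that feed lipid synthesis.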